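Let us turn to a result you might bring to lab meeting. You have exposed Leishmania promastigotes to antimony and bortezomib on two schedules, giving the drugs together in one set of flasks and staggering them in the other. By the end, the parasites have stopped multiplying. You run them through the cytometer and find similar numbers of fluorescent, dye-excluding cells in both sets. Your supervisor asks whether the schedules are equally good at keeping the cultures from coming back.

A cell can keep its membrane and its fluorescent protein long after it has lost the ability to divide. Your cytometer counts that cell alongside one that could refill the flask. So two schedules can look alike today and end very differently. Between parasite lines, the order can even flip, with the better-staining line recovering less often.

What do you tell your supervisor? Say that you need to count flasks that regrow. For each schedule, and each line you use, wash independent cultures and put them in drug-free medium. Include antimony-only controls, which should recover. Write down the absolute viable counts, fix a deadline, say three weeks, and look every week for swimming, multiplying cells. Then divide the number of regrown flasks by the total and put a binomial interval around it. With just a few flasks, that interval will be wide.

Passage the positives to confirm them. Keep the negatives longer, and report them as not regrown by that day. Whether they merely needed time is something you have to observe.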